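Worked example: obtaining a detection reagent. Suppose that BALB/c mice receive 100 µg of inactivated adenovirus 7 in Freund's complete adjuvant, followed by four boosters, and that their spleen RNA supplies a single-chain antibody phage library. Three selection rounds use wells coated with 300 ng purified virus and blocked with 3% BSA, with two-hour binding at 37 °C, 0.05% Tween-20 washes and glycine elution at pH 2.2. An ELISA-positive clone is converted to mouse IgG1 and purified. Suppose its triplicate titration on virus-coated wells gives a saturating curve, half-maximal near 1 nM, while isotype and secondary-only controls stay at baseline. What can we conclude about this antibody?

I start in the spleen, where five immunisations should have expanded affinity-matured B cells against abundant capsid proteins. Library construction scrambles heavy and light chain pairs and loses some binders, but that limits diversity without undermining the clone recovered.

Next come the wells, which retain anything that binds and survives washing. Could I have enriched a generally sticky clone? Blocking and Tween disfavour that, and it would have to outcompete plentiful immune binders. Conversion to purified IgG1 then leaves behind the phage coat and the aggregation-prone single-chain format. Stickiness usually gives a signal that keeps climbing at tens to hundreds of nanomolar, so it is a poor explanation for saturation with a midpoint near 1 nM.

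Could I instead have carried through a true binder to BSA or a culture contaminant? The isotype control cannot exclude that, since its binding site differs. Still, the mice were immunised with virus and selection used purified virus, making a viral protein much the likelier target. BSA-only and mock-preparation wells would confirm this easily. Acid elution may leave some very tight binders behind, but the IgG I finally measure is newly made, and the flat controls tie its signal to its variable regions.

I conclude that this antibody binds the coated adenovirus 7 preparation strongly, most likely through a capsid protein, and is a good candidate detection reagent. The 1 nM value is an apparent, bivalent ELISA potency rather than an intrinsic dissociation constant. Type specificity, neutralisation and performance in clinical samples remain separate questions.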